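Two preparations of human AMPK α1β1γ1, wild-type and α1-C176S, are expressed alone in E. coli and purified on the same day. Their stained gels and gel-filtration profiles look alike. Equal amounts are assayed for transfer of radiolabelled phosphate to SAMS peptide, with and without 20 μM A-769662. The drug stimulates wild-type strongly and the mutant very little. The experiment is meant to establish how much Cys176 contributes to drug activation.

Most people would first divide the mutant's drug-stimulated rate by the wild-type rate and call the shortfall the contribution of Cys176. To see why that fails, consider what produces each rate.

Neither protein has met an upstream kinase, so neither carries pThr172. Each can still contain molecules with and without phosphate on β1-Ser108, which stabilises the drug pocket. Let f be the phosphorylated fraction, and let P and U be the specific activities of the two forms with drug present. The observed specific activity is then

v = fP + (1 − f)U.

With A-769662 alone, P greatly exceeds U. Wild-type autophosphorylates in the bacteria, giving an f of roughly 0.6, whereas C176S should have an f near zero. Even if the substitution changed neither P nor U, the ratio would be

v(mutant)/v(wild-type) ≈ U/(0.6P + 0.4U).

This ratio is small for a perfectly functional mutant. Isolating a direct effect therefore requires equal f, which leads to the following procedure.

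1. Confirm that the replaced cysteine lies two residues after the conventional Thr172.
2. Blot equal amounts of the untreated proteins, with CaMKK2-treated wild-type as a positive control. Expect matching total α1 and β1, no pThr172, and pSer108 only in wild-type.
3. Assay the mutant with A-769662 plus AMP. Synergistic activation demonstrates function even when f is zero.
4. Equalise f by dephosphorylating both proteins, or by treating both with CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation plateau.
5. Confirm occupancy by mass spectrometry where possible, because the substitution could affect pThr172 antibody binding.
6. Repeat the comparison. After CaMKK2, the mutant should respond to A-769662 and AMP separately, and any remaining difference can be examined as an effect of the substitution.

The starting values of f rest on limited evidence and may vary with culture conditions, so measure them before using the equation quantitatively.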